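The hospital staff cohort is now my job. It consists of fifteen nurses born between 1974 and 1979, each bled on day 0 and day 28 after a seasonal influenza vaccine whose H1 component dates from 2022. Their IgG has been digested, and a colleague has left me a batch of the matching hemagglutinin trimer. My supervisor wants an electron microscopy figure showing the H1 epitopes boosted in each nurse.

A quick figure made with that trimer alone could show a site as unboosted when it had actually responded. These nurses met very different H1 strains when young. Avidity could let the vaccine reactivate those memory cells even though their Fabs release it quickly. Without rebinding, complex survival follows exp(−k_off × t), so a Fab dissociating at 0.01 per second is essentially gone 30 minutes after separation from free Fab, however much I added. On a childhood strain, it might stay put.

First, I'll express trimeric ectodomains from a 1983 and a 1999 seasonal strain. Day 0 and day 28 will each go onto all three proteins in separate tubes, since I couldn't tell strains apart on a grid. Day 0 on the old proteins is indispensable, because otherwise I would credit the vaccine with decades of existing immunity.

Each tube gets about 500 µg of Fab/Fc digest and 10 µg of trimer for 16–20 hours at room temperature. After size exclusion, I'll stain at about 20 µg/mL with the same short delay every time. I'll collect 100,000–400,000 particles each, take occupancy from side views, and split neighboring epitopes by three-dimensional classification.

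Ninety complexes is a lot, so I'll begin with four nurses and retain whichever older proteins contribute sites. That also tests the idea, which has little direct support and an unknown payoff within one subtype.

I'll compare days within each protein and plot every site that emerged or grew on any of them. Sites confined to an old strain get competition assays on paired sera. If we can recover a matching monoclonal, I'll measure its Fab kinetics on both antigens, looking for weaker but real vaccine binding. I can image that using a threefold molar excess of Fab, an hour's incubation, and no column.

My legend will say that counts are not titers and that unmarked sites were undetected.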